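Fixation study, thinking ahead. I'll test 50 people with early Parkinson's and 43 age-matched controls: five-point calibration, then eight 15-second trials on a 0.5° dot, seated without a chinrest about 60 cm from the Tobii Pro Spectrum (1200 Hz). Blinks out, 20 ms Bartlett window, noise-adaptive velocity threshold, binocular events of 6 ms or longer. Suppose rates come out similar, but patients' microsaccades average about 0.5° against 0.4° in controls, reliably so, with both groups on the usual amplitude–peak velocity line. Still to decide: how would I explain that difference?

I would read this as a real, roughly 25% enlargement of microsaccades in the patients, plausibly reflecting altered basal ganglia control of the superior colliculus, although these recordings cannot establish that mechanism.

Could greater head movement without a chinrest produce it? The tracker compensates for head position, and sway or a 4–6 Hz tremor is slow beside a microsaccade lasting roughly 10–30 ms. Even an uncorrected drift of 1° per second would add only about 0.02°. Enough false or masked events to shift the mean should also disturb the rate or the amplitude–velocity relationship, and both are preserved. Patients are making ordinary microsaccades, about as often as controls, but larger.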